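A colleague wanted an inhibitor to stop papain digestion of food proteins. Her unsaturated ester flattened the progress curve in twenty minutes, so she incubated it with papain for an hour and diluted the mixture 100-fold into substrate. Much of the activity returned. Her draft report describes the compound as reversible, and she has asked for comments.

The mechanism is still undetermined. Mild Michael acceptors can suppress activity quickly but take hours to bind permanently, so a flat progress curve cannot justify a one-hour incubation. She should repeat the dilution after both 1 and about 12 hours, provided papain and the ester last that long, and divide each final rate by that of an equally aged vehicle control. Recovery that falls towards zero suggests slow irreversible inactivation, which she should check by mass spectrometry. Only substantial, stable recovery supports “reversible”, and only for the period tested.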